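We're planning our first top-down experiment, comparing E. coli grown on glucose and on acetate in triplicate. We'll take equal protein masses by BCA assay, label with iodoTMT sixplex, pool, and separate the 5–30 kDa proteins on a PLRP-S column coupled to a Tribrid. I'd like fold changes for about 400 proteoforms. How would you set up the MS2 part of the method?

Most people would ask about the lower biomass on acetate, but matching protein masses takes care of that.

I would think harder about the step that has to generate two kinds of evidence. A treatment strong enough for one may barely start producing the other, and the shortfall then appears as absent values, which a check of accuracy won't catch.

For you, that step is fragmentation. Sequence ions appear at energies where intact proteoforms still hold on to most of their reporters. If you borrow stepped HCD at 30/40/50% from peptide work, perhaps three quarters of your cysteine-containing identifications will lack a full set of channels. The remainder could look convincing while you fall well short of 400.

Give the reporters their own scan. For every precursor, take CID at 25% normalized energy for the sequence and HCD at 80% for quantification, starting with a 2 m/z isolation window. Expect about 30% fewer identifications, with the quantifiable share roughly doubled to 60%. As only around 40% of identified bacterial proteoforms contain cysteine, your target needs about 400 ÷ (0.4 × 0.6), or 1,700, identifications under the paired method. Measure both fractions in a pilot, and fractionate after pooling if you need more depth.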